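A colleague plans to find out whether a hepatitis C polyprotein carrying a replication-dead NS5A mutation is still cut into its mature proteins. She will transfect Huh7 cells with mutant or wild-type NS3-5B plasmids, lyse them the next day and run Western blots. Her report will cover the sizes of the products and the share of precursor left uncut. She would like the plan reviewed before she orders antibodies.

The bands on such a blot arise when the cell translates NS3-5B as one chain and the NS3-4A protease within it cuts the junctions. Complete cutting gives proteins of their mature sizes, and a missed junction leaves a larger precursor. None of this requires genome replication.

Plasmids deserve more suspicion when the claim concerns where a protein sits during replication. Some NS5A mutants cluster when made from plasmids but not in replicons, and labs differ in what they see. Such a claim needs checking in one's own replicating cells, beside wild type and unrelated mutants with equally low replication and protein levels.

Her report, however, concerns only cleavage. A replication-dead replicon would give her very little protein to examine, whereas a plasmid supplies it regardless of the defect. Her plan is the right one, and it should run as follows.

1. Transfect equal amounts of mutant and wild-type plasmid in the same backbone, and include an empty vector to reveal background bands.
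2. Harvest all the wells at the same time, in lysis buffer with protease inhibitors.
3. Load equal total protein on a denaturing gel beside size markers, and keep the top of the gel for transfer so that large precursors are not lost.
4. Probe for NS5A, its neighbors NS4B and NS5B, and a loading control. Remember that NS5A normally runs as two phosphorylated forms, so a close doublet does not indicate faulty cutting.
5. Using unsaturated exposures, divide the precursor signal by the sum of precursor and mature signals for each antibody.
6. Repeat with independent transfections, and compare those fractions between mutant and wild type.

Mature products of the expected sizes, with no extra precursor, will support normal processing. The plan is approved with plasmids alone, and she can order the antibodies.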